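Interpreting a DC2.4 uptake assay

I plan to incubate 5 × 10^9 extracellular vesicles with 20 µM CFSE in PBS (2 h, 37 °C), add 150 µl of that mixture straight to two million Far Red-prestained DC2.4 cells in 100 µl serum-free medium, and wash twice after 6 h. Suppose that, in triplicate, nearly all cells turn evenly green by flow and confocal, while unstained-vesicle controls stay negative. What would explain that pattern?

Green fluorescence reports fluorescein in a cell, regardless of how it arrived. The reagent usually sold as CFSE is a membrane-permeant diacetate that becomes fluorescent after esterase cleavage and attaches to protein amines. Because the labelling mixture is added without purification, remaining free dye can label the DC2.4 cells directly.

The carryover is substantial. Diluting 150 µl of 20 µM dye to 250 µl gives a nominal 12 µM, above the 1–5 µM commonly used to stain cells deliberately, with no serum to quench it. The vesicles are unlikely to consume much, since 3 nmol represents several hundred thousand dye molecules per vesicle. Hydrolysis during the two-hour incubation will reduce the active dye, but it would have to be almost complete to remove the problem: even 1% surviving leaves roughly 0.1 µM, enough for detectable staining. Washing after six hours cannot remove dye already bound to cellular proteins.

With no vesicles present at all, nearly every cell would therefore still be expected to turn evenly green. Unstained-vesicle controls would remain negative because they contain no CFSE, so they address only autofluorescence and Far Red spillover. Genuine uptake would more typically produce endosomal puncta of varying abundance. Vesicle fusion could give some diffuse signal, but that small cargo would be greatly diluted in the cytoplasm.

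The likeliest explanation is direct staining by free CFSE, which would hide any real uptake. The labelled vesicles should be separated from free dye, preferably by size-exclusion chromatography, and recounted before dosing. A vesicle-free CFSE sample should pass through the same incubation and purification, with matching fractions added to cells. Intracellular puncta above that control, with much less signal at 4 °C, would then support uptake.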